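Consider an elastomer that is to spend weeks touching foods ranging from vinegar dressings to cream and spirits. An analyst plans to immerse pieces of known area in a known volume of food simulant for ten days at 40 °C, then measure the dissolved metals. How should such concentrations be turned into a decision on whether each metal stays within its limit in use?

Metal release depends on the formulation, the element and the liquid together, and no one liquid always gives the most. The conventional choice, 3% acetic acid, usually leads for zinc and aluminium, and sometimes for lead and nickel. Yet some elastomers release far more nickel or lead into 50% ethanol, with lead sometimes over 100-fold higher.

Let q be the mass released per unit area. A piece of area A in volume V gives C = qA/V. Since q in acid sets no upper bound on q in ethanol, or the reverse, both must be measured. At equal A/V, the worse case for each element is therefore:

C(worst) = max[C(acid), C(ethanol)].

A reading also includes any metal introduced during handling. Each liquid therefore needs duplicate pieces and elastomer-free blanks, with any disagreement or raised blank traced and the test repeated.

Assuming the same q in service gives:

C(use) = C(worst) × (A/V in use) ÷ (A/V in the test).

At 2 mL per cm², the divisor is 0.5 cm²/mL. Calculate C(use) separately for every element and compare it with that element's limit.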